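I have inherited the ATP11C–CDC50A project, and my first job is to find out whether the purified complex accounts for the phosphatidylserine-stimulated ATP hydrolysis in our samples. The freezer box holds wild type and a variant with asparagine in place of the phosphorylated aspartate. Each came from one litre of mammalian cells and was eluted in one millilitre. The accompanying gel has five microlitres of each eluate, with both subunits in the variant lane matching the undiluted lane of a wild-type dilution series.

A drop in ATPase activity can only be assigned to a mutation if the mutant sample contains a comparable amount of complex. That can fail with aspartate substitutions. In yeast Drs2p, D560N depresses expression of the pump and its partner, and anything that purifies with them is depleted too. If I faced that shortage, I would make the actuator domain's glutamate-to-glutamine mutant.

My samples, though, came from equal cultures, went into equal elution volumes and were loaded by volume. Nobody adjusted the lanes to make them match, and the dilution series gives me a scale for reading them. Mutant yield divided by wild-type yield is therefore about one for both subunits. This pump tolerates the substitution in this host.

I will use the variant already in the box. I will assay equal volumes of each eluate with and without phosphatidylserine, then subtract the unstimulated rate. If the backgrounds agree and only wild type responds, I can attribute the stimulated hydrolysis to ATP11C. I see no reason to clone anything or grow more cells.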